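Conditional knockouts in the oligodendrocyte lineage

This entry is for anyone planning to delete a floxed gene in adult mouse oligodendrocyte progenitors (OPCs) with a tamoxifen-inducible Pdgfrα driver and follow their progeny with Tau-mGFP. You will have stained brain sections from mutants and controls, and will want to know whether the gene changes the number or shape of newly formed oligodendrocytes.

1. Trace with the less efficient Pdgfrα-CreERT2 transgenic (2008), verifying its provenance. The efficient Pdgfrα-CreER BAC line (2010), though reportedly OPC-specific with Rosa26-YFP, gives uncountably widespread GFP with Tau-mGFP. Why is unknown.

2. Pilot every new pairing before breeding cohorts, since that failure is established in only one adult colony. Stain for GFP and PDGFRα at day 7 and your endpoint. Require distinct lineage cells, and almost no signal in same-genotype littermates given vehicle.

3. Assay deletion separately from GFP. Judging from one gene, only about half of OPCs will lose the target.

4. Score cells by PDGFRα and morphology. Check that labeled OPC fractions match across genotypes, because unequal labeling distorts comparisons.

5. Confirm numbers with the efficient driver and no Tau-mGFP, because partial deletion can hide effects. Provide EdU water (0.2 mg/mL) for 24 days, from seven days after the first tamoxifen dose. Verify that nearly all OPCs took it up, then compare EdU/CC1 double-positive densities.

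6. Report internode findings as resting on partial deletion, since EdU checks production alone.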